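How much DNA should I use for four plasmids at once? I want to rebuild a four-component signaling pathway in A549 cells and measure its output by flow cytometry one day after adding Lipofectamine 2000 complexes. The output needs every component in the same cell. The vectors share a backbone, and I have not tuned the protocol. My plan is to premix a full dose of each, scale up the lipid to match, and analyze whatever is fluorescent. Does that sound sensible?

Save your reagents and use 2 µg in total per million cells. Expect only about a third of expressing cells to show all four plasmids detectably, even with four times the DNA and lipid. Extra DNA does help with electroporation, but that advice does not transfer to lipofection.

The bigger issue is analyzing everything fluorescent, since most of those cells will not be confirmed to have your whole pathway. One practical way to find the ones that are:

1. Give the plasmids separate reporters, such as eCFP, eGFP, mOrange and mCherry, keeping your output channel free.
2. Unmix using single-plasmid transfections. Expect each reporter to be about half as bright in the full mix.
3. Set each gate on a sample given everything except that plasmid.
4. Read the output in quadruple-positive cells.

I can't promise a better result than one well-chosen marker would give. If a four-color pilot shows that enough of that marker's cells carry the other colors, you can simplify. For now, use all four gates and collect about three expressing cells for every complete cell you need.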